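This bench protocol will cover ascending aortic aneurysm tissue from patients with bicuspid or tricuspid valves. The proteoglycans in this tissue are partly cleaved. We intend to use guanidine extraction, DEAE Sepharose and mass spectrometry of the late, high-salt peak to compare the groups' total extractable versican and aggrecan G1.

1. Set aside dialysed extract before chromatography. Although the late peak enriches proteoglycans, it gives less G1 signal for both proteins. The column separates out versican's cleaved G1, and probably aggrecan's.
2. Deglycosylate the saved portion, digest it with trypsin and quantify its G1 peptides, so that extra cleavage in one valve group cannot pass for less protein through losses on the column.
3. List each domain beside the protein total, because totals can mask missing G1.

Base the valve comparison on G1 in the saved extract.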